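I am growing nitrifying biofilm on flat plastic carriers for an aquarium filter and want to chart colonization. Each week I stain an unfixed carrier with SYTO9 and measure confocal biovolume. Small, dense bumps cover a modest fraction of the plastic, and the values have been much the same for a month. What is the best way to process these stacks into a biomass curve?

The usual first move is to threshold and sum bright voxels, but that misses any unstained cluster interiors. Even on mostly bare plastic, growth can then look flat. Whether your nitrifiers behave this way needs checking.

Examine XZ and YZ slices through each week's largest bumps for dark cores. From now on, cut carriers in two, imaging one half and sonicating, scraping and rinsing the other to measure cells or intracellular ATP per area. If these rise while the bumps look hollow, plot them as your biomass curve.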